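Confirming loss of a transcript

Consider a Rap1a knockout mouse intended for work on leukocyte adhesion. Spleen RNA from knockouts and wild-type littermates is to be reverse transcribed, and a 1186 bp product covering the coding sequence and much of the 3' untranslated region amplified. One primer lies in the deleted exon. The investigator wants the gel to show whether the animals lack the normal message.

Expect a band even from true knockouts with clean no-RT controls. Two transcribed retrocopies, spliced Rap1a messages reinserted elsewhere as DNA, retain both primer sites. Such intronless loci are worth seeking in genome assemblies whenever primers are designed.

Digest the product with NlaIV and run it beside undigested product, including pure parental product to confirm complete cutting. The parent yields 213 and 973 bp fragments, while both copies stay uncut. Accept the knockout when those fragments appear in wild-type spleen and are missing from knockout spleen.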